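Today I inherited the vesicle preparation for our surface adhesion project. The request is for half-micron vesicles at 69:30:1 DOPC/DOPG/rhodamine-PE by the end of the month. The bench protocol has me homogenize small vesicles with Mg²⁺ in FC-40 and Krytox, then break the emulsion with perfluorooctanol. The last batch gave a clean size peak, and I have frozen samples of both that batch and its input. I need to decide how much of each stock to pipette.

I cannot simply pipette 69:30:1. Passage through the droplets favors DOPG about threefold over DOPC and the dye, so I would end up around 55% DOPG, with a more negative surface than requested. A clean size peak tells me nothing about that.

The frozen pair can serve as my pilot. I will submit both for LC-MS with internal standards, take the output-to-input ratio of each standardized signal, and scale those ratios so that DOPG equals 1. With these retentions rᵢ and my targets tᵢ, the fractions to pipette are xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).

For now I will pencil in one third for DOPC and dye. That gives weights of 207:30:3, or 86.25% DOPC, 12.5% DOPG and 1.25% dye. This is an untested extrapolation, and retention could move as I change the mix, so I will also make 9% and 16% DOPG. I should allow for roughly half the usual vesicle count.

Before handing anything over, I will confirm its composition by LC-MS. Zeta potential against extruded standards in matching buffer will be supporting evidence only.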